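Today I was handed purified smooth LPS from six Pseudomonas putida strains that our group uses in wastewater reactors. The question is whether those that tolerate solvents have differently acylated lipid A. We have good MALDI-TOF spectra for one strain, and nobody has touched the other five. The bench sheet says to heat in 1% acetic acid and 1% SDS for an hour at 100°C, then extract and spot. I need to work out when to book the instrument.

These spectra show only the lipid A that came free, since intact LPS is barely detected. I could therefore get beautiful peaks from a small, atypical share of a sample. The bond I am breaking is conserved, but that does not guarantee that the bench sheet suits all six. A resistant strain might take around four times the acid, SDS and heating. Evidence on how often or why this happens is slim, so I need to test each one. I will hold back some LPS and book two days later than I otherwise would.

First I will put a little of each through the usual recipe, beside a strain known to cleave. On a silver-stained SDS-PAGE gel I will compare equal loads of treated and untreated material, plus untreated material diluted tenfold. If the remaining O-antigen ladder is fainter than that dilution, cleavage is about 90% or better.

The part I must not skimp on is the time course for any strain that keeps its ladder. I will raise both acid and SDS to 2%, hold at 100°C, and pull an aliquot for the gel every hour for four hours. If that fails, I will repeat at 4%. The bulk sample gets the gentlest treatment that erases its ladder. Strains that passed at once stay on the bench recipe, because needless acid damages lipid A.

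Any strain I push harder also needs a second route. I will hydrolyze a separate LPS preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours and see whether the spectra agree. Both routes could do the same harm, so I will also run an easy strain under ordinary and stronger conditions.

Before linking anything to solvent tolerance, I will look for lost phosphate (80 Da), aminoarabinose (131 Da) and acyl chains. My report will list each strain's treatment.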